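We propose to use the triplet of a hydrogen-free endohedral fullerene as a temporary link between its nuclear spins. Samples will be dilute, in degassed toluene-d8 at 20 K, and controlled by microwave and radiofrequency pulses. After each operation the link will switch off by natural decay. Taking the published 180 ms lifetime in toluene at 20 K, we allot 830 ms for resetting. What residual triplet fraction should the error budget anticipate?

The reset step treats an unusually long lifetime as a constant of the molecule, although the medium is being changed. Observed decay is the sum of internal and environmental rates. A molecule selected for slow internal decay is therefore just the kind in which a faint environmental term carries weight.

In this proposal the sum is about 5.6 s⁻¹, and the altered environment is the deuterated glass, presumably chosen for spin coherence. The published lifetime implies a 1% residue, but losing a little over 1 s⁻¹ of matrix-assisted decay would roughly triple it. Links left switched on would then produce errors that you might blame on the control pulses.

I would budget for about 3%. Solvent deuteration can prolong this triplet by around a third even though the molecule has no hydrogen to exchange. Less efficient energy uptake by C–D vibrations is probably responsible, although oxygen content and glass quality could contribute, and the factor is only a planning estimate.

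To retain a 1% target, assume 1.3 to 1.4 times the published lifetime and allot 1.25 s. Make the first milestone a lifetime determination in the working glass, using widely spaced flashes and echo delays spanning at least five expected lifetimes. Separate the early polarization loss from the slow population decay, and set the final reset interval to at least τ ln 100 using the slow component.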